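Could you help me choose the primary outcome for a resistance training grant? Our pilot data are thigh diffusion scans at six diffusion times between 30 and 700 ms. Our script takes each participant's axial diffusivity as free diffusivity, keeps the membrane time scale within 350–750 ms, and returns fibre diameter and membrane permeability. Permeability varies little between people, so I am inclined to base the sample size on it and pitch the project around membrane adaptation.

Base the grant on diameter, and refit before estimating its variance. In the random permeable barrier model, permeability is √(D0/(4τ)). At a free diffusivity D0 of 1.6 µm²/ms, your limits on the time scale τ permit only 23–34 µm/s. Its small spread is built in, and any training effect on axial diffusivity would masquerade as membrane adaptation.

Your diameters are probably too small as well, because axial diffusivity tends to exceed D0. The error can reach tens of micrometres, and bounding τ leaves most of it.

To correct this, fit D0, τ and membrane density ζ freely to each participant's region-averaged radial diffusivity. Find the cohort's ratio of fitted D0 to mean axial diffusivity above 50 ms, expecting roughly 0.9. Rerun the voxels with D0 at that ratio times each participant's axial mean and τ bracketing the regional values. Diameter is then 2√(D0·τ)/ζ.

Repeat the sample size calculation with D0 10% higher and lower. Keep the regional fits for comparison, because even random parameters yield believable sizes, and trust rankings more than absolute diameters.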